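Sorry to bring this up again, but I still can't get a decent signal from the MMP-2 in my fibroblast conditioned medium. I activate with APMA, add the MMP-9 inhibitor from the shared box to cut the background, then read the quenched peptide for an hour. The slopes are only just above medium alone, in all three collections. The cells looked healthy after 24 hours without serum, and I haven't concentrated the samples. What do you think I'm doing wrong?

My best bet is the MMP-9 inhibitor, since many also block MMP-2. Leave it out, as fibroblasts usually secrete little MMP-9 anyway.

Your medium may also be too dilute. Collect for 48 hours without phenol red, concentrate 10 to 20 times on a 10 kDa filter, and read for several hours. Activation could be incomplete too, so use fresh 1 mM APMA for an hour at 37 °C in calcium-containing buffer.

On one plate, compare neat and concentrated medium with and without inhibitor, including recombinant MMP-2 alone and spiked into your sample. If the spike is suppressed without inhibitor, suspect the cells' own TIMPs, which concentrate along with the enzyme. In that case, use gelatin zymography, which separates off TIMPs and distinguishes MMP-2 from MMP-9 by size.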